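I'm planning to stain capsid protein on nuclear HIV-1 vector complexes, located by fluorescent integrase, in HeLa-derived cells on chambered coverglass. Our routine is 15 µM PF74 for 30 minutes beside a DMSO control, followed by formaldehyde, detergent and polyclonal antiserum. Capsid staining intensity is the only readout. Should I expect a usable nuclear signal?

You're relying on antibodies reaching a protein in a compartment where it has binding partners, and an obscured target can pass for a missing one. A mutant bacterial protein can sit on the cell surface yet escape a polyclonal serum, probably because its changed fold hides the sites.

For that error to arise, the sites must still be concealed when antibody arrives. Nuclear capsids are coated with CPSF6, which PF74 displaces. In SupT1 and activated primary CD4+ T cells, they remain dim, as though uncoated, unless methanol extraction also follows fixation.

Your cells, though, are HeLa-derived, and there 30 minutes of PF74 is sufficient by itself. Nor are you measuring location, capsid integrity or DNA exposure, which the drug can alter. Expect clear nuclear staining, stronger than in the DMSO control, and run your routine as written, without adding methanol.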